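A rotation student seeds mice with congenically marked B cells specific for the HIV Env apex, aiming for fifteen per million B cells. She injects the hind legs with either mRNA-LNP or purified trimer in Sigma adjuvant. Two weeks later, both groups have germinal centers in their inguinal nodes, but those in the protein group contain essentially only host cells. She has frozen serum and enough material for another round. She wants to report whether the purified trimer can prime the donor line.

**Question 1. Can she report that the protein is unable to prime?**

No, because she has tested it only from muscle. Soluble apex trimer in Sigma adjuvant can give almost no rare-precursor response there, yet prime at an identical dose intraperitoneally. Using one route for both vaccines therefore risks a false negative. The host response does not show that the apex arrived intact, since host cells can recognize other surfaces. Loss of trimer structure is a possible cause, although it has not been demonstrated.

**Question 2. How should she run the next round?**

The essential change is to deliver protein intraperitoneally and look in the spleen. She should immunize 24 hours after transfer, verifying splenic precursor frequency in spare animals. For each dose, she combines 10 μg of trimer in 100 μL of PBS with 100 μL of Sigma adjuvant and mixes for 25 minutes or longer. She injects the full 200 μL into the lower right abdomen, holding a 26–27G needle at roughly 30°.

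A second group receives 10 μg of mRNA-LNP in the thighs, in 100 μL total, subject to approved volumes. Intramuscular protein becomes a third group that controls for route. Both are read in inguinal nodes. She samples on day 8 for early protein priming, day 13 for comparison, and day 42 for durability. She reports the percentage of germinal center B cells that are donor-derived, using antigen and epitope-knockout probes to establish specificity.

**Question 3. How should she interpret the outcome?**

Specific donor cells in splenic germinal centers show that the protein can prime. Accepting a negative requires checking epitope-specific serum IgG and an intraperitoneal positive control with around 100 precursors per million. Very scarce or low-affinity precursors may respond weakly even by this route. Any gap between formats also reflects route, tissue, effective dose, and membrane anchoring. Finally, the route effect has thin support beyond one mouse formulation, so she should try both routes with new preparations and avoid extrapolating to primates.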